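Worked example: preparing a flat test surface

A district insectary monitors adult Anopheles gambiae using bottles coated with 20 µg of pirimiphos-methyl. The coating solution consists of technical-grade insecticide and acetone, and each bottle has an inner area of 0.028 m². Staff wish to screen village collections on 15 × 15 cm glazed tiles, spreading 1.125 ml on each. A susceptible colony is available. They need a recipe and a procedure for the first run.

The coating solution contains no MERO. This matters because insecticides that need that adjuvant, including neonicotinoids and flupyradifurone, can be roughly 10–200 times less potent on tiles and require fresh calibration of both adjuvant and dose. Pirimiphos-methyl in plain acetone behaves similarly in the two formats at equal doses per area, so the insectary can scale its recipe directly.

1. Find the bottle's surface dose by dividing mass by area. Here, 0.020 mg ÷ 0.028 m² gives 0.714 mg/m².

2. Find the mass needed on one tile. Its area is 0.0225 m², so it requires about 0.0161 mg.

3. Divide that mass by the coating volume of 1.125 ml to obtain 0.0143 mg/ml. A convenient preparation is 1.43 ml of a 1 mg/ml stock, made up to 100 ml with acetone.

4. Spread 1.125 ml evenly over each clean, level tile. Coat control tiles with acetone alone to reveal deaths caused by handling or contamination.

5. Choose the timings and keep them constant. One workable schedule is an hour of drying, 30 minutes of exposure and scoring at 24 hours.

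6. Test the susceptible colony alongside the village mosquitoes, and run standard bottles in the same session. Agreement between surfaces is approximate, and these routine controls show whether it holds under local conditions.

7. Read the controls first. Mosquitoes on acetone-only tiles should remain healthy, while colony mosquitoes on treated tiles should die. If the colony survives, inspect the stock, coating and timings before drawing conclusions about the villages.

8. When the controls behave properly, treat survival among village mosquitoes as a sign of possible resistance. No tile discriminating dose has been validated, so record 0.714 mg/m² as provisional and base formal resistance reports on the standard assay.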